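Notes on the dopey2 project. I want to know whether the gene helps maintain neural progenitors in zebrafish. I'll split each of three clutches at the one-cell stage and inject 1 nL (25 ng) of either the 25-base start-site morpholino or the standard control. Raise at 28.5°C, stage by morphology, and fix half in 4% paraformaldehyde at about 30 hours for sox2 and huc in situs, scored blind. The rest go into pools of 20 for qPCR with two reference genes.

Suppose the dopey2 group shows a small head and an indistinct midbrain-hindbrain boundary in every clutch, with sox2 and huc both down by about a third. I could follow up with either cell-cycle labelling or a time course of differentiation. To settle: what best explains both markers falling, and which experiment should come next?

Progenitors differentiating too early should lower sox2 while huc initially holds or rises. Both falling suggests less neural tissue overall, through either reduced proliferation or cell death.

The dose matters here. At 25 ng I would be well above the few nanograms usually used. Many morpholinos activate p53 independently of their target, causing neural apoptosis by about a day, with just this small head and blurred midbrain-hindbrain boundary. Losing progenitors and neurons together would lower both markers against whole-embryo reference genes.

My controls cannot exclude that. The toxicity depends on sequence, so the standard control can look normal at the same dose. It would also recur in every clutch and survive blind scoring. Cell-cycle labelling could mislead me further, because p53 itself arrests the cycle, and a differentiation time course would describe the loss without identifying its cause.

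A real requirement for dopey2 remains possible. Even suppression by p53 knockdown would not exclude it, since true gene loss can also trigger p53. I would need rescue with morpholino-resistant mRNA, or a matching mutant phenotype, to credit the gene.

The likeliest explanation is off-target, p53-dependent neural death, so both planned follow-ups wait. Next I will titrate the morpholino from roughly 1 to 8 ng alongside the original dose, with and without p53 knockdown, score TUNEL at 24 to 30 hours, and measure p21, Δ113p53, sox2 and huc.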